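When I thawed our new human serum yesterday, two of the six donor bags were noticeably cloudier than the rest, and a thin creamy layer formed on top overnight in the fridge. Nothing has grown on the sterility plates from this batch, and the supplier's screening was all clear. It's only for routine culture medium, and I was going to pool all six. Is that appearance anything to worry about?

No, that sounds like ordinary lipaemia. Donors who have recently eaten a fatty meal give cloudy serum, and the chylomicrons float up as a creamy layer in the fridge. Microbial growth more often forms a sediment, and your clean plates are reassuring.

I'd pool all six as planned. Warm the bags to 37°C and swirl gently to disperse the fat, then combine them, aliquot and freeze at -20°C or below. The four clearer bags will dilute the lipid, and at around 10% in medium it rarely matters.

The main nuisance is clogged filters. If you filter your serum or medium, put a 0.45 µm filter ahead of the 0.22 µm one, or draw the two cloudy bags off from below while they're still cold, leaving the cream behind. The finished medium may look slightly hazy, so note that on the bottle to save anyone mistaking it for contamination.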